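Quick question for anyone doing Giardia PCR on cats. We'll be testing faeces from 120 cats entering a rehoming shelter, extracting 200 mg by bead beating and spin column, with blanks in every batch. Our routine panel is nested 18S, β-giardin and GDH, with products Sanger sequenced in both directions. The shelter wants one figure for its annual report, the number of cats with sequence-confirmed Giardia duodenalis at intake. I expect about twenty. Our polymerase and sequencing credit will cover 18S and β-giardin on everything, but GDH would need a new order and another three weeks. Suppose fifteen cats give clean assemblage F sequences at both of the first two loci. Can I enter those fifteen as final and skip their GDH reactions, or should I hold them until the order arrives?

The report counts cats with sequence-confirmed Giardia duodenalis, so we need to ask whether any GDH result could take one of these fifteen off the list. A third assemblage F sequence would leave the count unchanged. So would a failed reaction, because GDH is a single-copy target that can fail in true positives, and its failure cannot cancel two good sequences. A different assemblage would suggest a mixed infection, which would matter for a study of zoonotic risk, but that cat would still count once.

Could our identification be too weak? The short, conserved 18S fragment has limited power to separate assemblages, but we also have β-giardin, read in both directions. A few polymerase or base-calling errors might alter a subtype, whereas mistaking another Giardia species for assemblage F would take dozens across a typical fragment of about 500 bases.

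Contamination deserves a thought with nested PCR. Amplicon carryover would have to put two different products into the same cat's reactions while sparing the blanks, and nothing you describe suggests that. Assemblage F is also just what we expect in cats. Transfer of faeces or DNA between samples could produce agreement at both loci, but GDH would come from the same extract and share the problem, so waiting would buy us no protection.

That leaves the cats we might miss. We expect about twenty positives, and a third locus could occasionally pick up a weak infection or resolve an ambiguous one. However, that concerns the other 105 cats and has no bearing on these fifteen. For them, we would be spending three weeks and a new order on a result that cannot change their entry.

Provided the batch blanks are negative as usual, I am very confident that we can enter the fifteen as final, confirmed at 18S and β-giardin, and skip their GDH reactions.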